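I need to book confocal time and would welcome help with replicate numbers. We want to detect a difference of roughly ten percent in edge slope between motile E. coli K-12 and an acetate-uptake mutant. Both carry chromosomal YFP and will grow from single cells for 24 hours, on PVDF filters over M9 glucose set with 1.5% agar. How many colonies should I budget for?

The number follows from the variance, and your design contains an avoidable source of it: the cells sit on a layer above the one that would ordinarily confine them. Once freed in this way, mobile cells redistribute unpredictably, so replicates record accidents of travel along with genotype.

Your strains can move on the filter despite the 1.5% agar beneath, and their colonies will be asymmetric. Edge slope will depend on which edge you measure, so an ordinary sample size could miss your effect.

Before booking the full series, delete fliC in the YFP parent and rebuild the mutant from it, leaving flu and fimA intact. This gives reproducible, axially symmetric colonies. How far the variance falls hasn't been quantified, so reserve one pilot session. Check that slopes agree around each 24-hour ΔfliC colony, estimate their standard deviation across independent cultures, and use that figure in your power calculation.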